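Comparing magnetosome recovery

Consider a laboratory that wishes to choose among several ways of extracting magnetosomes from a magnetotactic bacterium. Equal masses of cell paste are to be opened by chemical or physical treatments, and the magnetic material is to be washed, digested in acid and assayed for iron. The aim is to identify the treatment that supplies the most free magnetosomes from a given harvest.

Open the cells mechanically wherever possible, because later purification cannot be relied on to remove those left whole. Prepare a 10% (w/v) suspension at 4°C in 50 mM HEPES, 5 mM EDTA, pH 7.4. Either homogenize it once at 10 kpsi or apply a 20 kHz probe for 20 minutes at 70% amplitude, alternating 1 second on with 1 second off. Both treatments avoid the carryover visible by electron microscopy and break fewer chains than enzymatic treatment.

By contrast, when lysozyme and detergent open about nine cells in ten, intact cells accompany the magnetosomes through ten magnetic washes and a 60% sucrose cushion. The product is also richer in iron. This behavior is established at laboratory scale for frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 and one such reagent. With other strains or reagents, count the remaining cells to learn whether they matter.

Acid digestion makes no distinction between free and enclosed iron, so a simple ranking can treat unreleased material as product. Crystals and non-magnetite iron within cells are one candidate for the excess. Another, not yet tested, is that membrane damage aggregates free magnetosomes and improves their capture. A correction based on percent lysis would in that case subtract real product, and should not be made.

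When enzymatic or poorly lysed preparations must be compared, first disperse each one. Count its cells by phase-contrast microscopy in parallel with DNA staining, as injured cells may lose their DNA, and verify the procedure with a known number of added cells. Then calculate:

Maximum iron in residual cells = residual cell number × iron per cell in the starting culture.

A large value shows that cells could account for the difference, not that they do. Where it amounts to much of the difference between preparations, or aggregates could shelter uncounted cells, repeat the extraction mechanically. Where neither applies, rank the preparations by their measured iron.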